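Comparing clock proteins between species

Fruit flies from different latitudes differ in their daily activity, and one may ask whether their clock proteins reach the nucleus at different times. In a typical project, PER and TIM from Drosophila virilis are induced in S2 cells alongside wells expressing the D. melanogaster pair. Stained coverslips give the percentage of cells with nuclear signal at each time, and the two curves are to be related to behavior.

An entry curve reflects the host cell's transport capacity as well as its cargo. In D. melanogaster, importin α1 binds TIM, and TIM brings PER along. Some S2 sublines seem short of this importin, so different protein pairs can yield equally slow, partial curves.

Begin with an importin α1 immunoblot and a pilot in which the melanogaster pair receives either empty vector or constitutively expressed, full-length importin α1. If supplementation advances entry or raises the plateau, capacity is limiting. The shift can amount to a couple of hours, enough to obscure a species difference.

In that case, give both pairs the same dose within one subline. Retain unsupplemented wells, because excess importin might conceal a small difference. Fix hourly from zero to four hours, then at six and eight, and blind-score at least 100 cells per condition, counting nuclear and uniform staining separately.

Evidence for subline shortages is largely indirect, which makes the pilot essential. Extra importin does not appear to alter period in melanogaster, so any link to behavior needs confirmation in pacemaker neurons.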